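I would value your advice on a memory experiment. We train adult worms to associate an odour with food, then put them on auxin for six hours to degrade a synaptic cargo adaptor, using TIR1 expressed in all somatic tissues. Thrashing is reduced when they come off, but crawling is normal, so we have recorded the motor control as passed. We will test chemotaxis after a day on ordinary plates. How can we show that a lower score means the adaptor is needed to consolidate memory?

Move your motor control to the hour of the memory test, and find out how long crawling takes to fail without the adaptor. Behaviour can hold up for many hours after a protein has gone, and the shortage can continue for days on ordinary plates. Your worms might remember perfectly well yet be unable to reach the odour, even if their thrashing has improved.

Start with untrained adults on uninterrupted auxin. Score crawling, thrashing and naive chemotaxis from about 1 hour out to 30, your full experimental span. Schedule the exposures so that everyone is equally old when scored. Each behaviour needs its own curve, since effort is a poor guide to which goes first.

Second, mark six hours on those curves. Anything that declines later would have passed your present control regardless.

Third, track the adaptor's return after six hours and after any shorter pulse you could use. Favour the briefest treatment that gives the effect you are studying.

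Fourth, total the time spent with little adaptor, including the overnight rest. Any behaviour whose delay is shorter than that total could be impaired on test day. Continued depletion would also prevent you from separating consolidation from retrieval.

Fifth, test all three behaviours at washout, 24 hours and 48 hours, beside untreated animals from the same cohort. Record whether each never changes, recovers, stays impaired or fails late. A late failure with adaptor still missing does not prove lasting injury.

Finally, look for background degradation by comparing the untreated tagged strain with and without TIR1. Restricting TIR1 to neurons can then test where the adaptor acts.

A consolidation claim becomes credible if trained performance is reduced when crawling, naive chemotaxis and adaptor levels are all normal. These delays have been characterised for few proteins, so let your own curves set the schedule.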